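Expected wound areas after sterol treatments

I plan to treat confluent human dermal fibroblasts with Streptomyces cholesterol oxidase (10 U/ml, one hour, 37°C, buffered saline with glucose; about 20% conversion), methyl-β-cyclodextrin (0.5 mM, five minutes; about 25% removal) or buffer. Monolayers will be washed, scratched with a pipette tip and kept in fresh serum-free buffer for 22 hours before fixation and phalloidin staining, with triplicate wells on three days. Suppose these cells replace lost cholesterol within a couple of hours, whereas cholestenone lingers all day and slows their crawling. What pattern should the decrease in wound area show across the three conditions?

Your two treatments remove similar amounts of cholesterol, so what matters is how long each change lasts. Cyclodextrin-treated cells should recover within about two of the 22 hours. Even if they stopped completely during that time, they would lose only roughly a tenth of their migration time, and partial slowing would cost less. Oxidase-treated cells should also restore their cholesterol, but will carry cholestenone throughout the assay.

The oxidase could affect migration in other ways, since it generates hydrogen peroxide and some enzyme may survive washing. Peroxide would need to cause lasting injury to compete with an all-day cholestenone effect. It is produced gradually, diluted into the buffer, broken down by glucose-fed cells and then washed away, so major injury is unlikely at this modest conversion. Residual enzyme should be a small fraction of the dose and would mainly make more cholestenone, reinforcing the expected pattern. Neither is likely to change the ranking, although including catalase during treatment would strengthen the attribution.

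Serum-free buffer will limit closure in every well, but confluent dermal fibroblasts generally tolerate a day without serum and continue crawling. It also limits proliferation and removes the serum acceptors that would carry cholestenone away.

Expect the decrease in wound area to be largest and about equal in the buffer and cyclodextrin wells, with at most a slight cyclodextrin lag, and clearly smaller after cholesterol oxidase. The oxidase wells will have the widest remaining gaps, consistent with persistent cholestenone slowing migration while brief cholesterol loss has little effect.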